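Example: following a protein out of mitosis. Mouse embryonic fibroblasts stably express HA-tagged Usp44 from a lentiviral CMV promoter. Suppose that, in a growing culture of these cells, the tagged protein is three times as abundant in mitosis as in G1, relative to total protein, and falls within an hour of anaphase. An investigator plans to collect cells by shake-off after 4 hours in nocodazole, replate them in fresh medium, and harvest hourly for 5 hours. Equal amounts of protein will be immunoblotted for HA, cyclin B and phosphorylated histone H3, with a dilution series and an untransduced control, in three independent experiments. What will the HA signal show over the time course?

Shake-off after a short nocodazole treatment yields mostly prometaphase cells, so the first sample should contain the mitotic level of tagged Usp44. After washout, spindles reform and most cells should enter anaphase within roughly 30–90 minutes. Because the protein is expressed from a CMV promoter, the blot reports on the tagged protein's regulation and says little about transcription of the endogenous gene.

One concern is that nocodazole might itself change Usp44 abundance and manufacture a cell-cycle pattern. Here, however, the threefold difference and the fall after anaphase already exist in a growing culture. The collected cells have been arrested for between a few minutes and four hours, which might shift the starting level somewhat. To hide the decline, the drug would have to remove about two thirds of the mitotic protein or block its loss after washout, and neither is likely with a brief, reversible arrest.

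A second concern is incomplete or uneven release. If a fifth of the cells stayed in mitosis, the late signal would be about 47% of the starting value instead of 33%, which is still a clear fall. Contaminating interphase cells would similarly reduce the apparent amplitude. Shake-off should keep these few, while cyclin B and phosphorylated histone H3 will show how completely the population exits. Division itself cannot create the decrease, since loading is by equal protein.

The HA signal should therefore be highest at time zero, begin falling at around one hour, and reach roughly a third of its starting level by two to three hours. It should stay low through five hours, when most cells will still be in G1. The decline should accompany or slightly trail the loss of cyclin B and phosphorylated H3, the dilution series should readily resolve it, and the untransduced control should lack the specific band.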